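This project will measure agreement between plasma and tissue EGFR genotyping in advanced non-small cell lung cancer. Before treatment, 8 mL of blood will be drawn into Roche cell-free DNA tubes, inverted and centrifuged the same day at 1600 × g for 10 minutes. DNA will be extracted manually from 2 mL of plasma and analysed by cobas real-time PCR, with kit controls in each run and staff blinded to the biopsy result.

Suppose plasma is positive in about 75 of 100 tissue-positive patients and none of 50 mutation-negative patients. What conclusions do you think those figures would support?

The preservative in the collection tubes stays in the plasma, so it is worth considering whether it could reduce DNA recovery or interfere with PCR. To explain the missed cases, it would have to impair extraction substantially or survive the washes at an inhibitory concentration. These tubes are designed for cell-free DNA testing, and column purification removes soluble additives before amplification. The cobas assay also includes an internal control for each sample, so substantial inhibition or failed extraction would give an invalid result instead of a negative one. Nor is there any sign of spurious calls among the 50 negative patients. With properly filled tubes spun the same day, the preservative gives no reason to discount these figures.

Taking tissue as the reference, positive agreement is 75% (95% confidence interval roughly 65% to 83%) and negative agreement is 100% (roughly 93% to 100%). Overall agreement is 125 of 150, or 83%, although that figure depends on the mix of patients recruited, so the two separate estimates should lead the report. Sampling before treatment and blinding the staff make the comparison a fair one.

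Missing about a quarter of tissue-positive patients is in keeping with the biology. Some advanced tumours, particularly those of low volume or confined to the chest or brain, release too little DNA for mutant copies to be detected in 2 mL of plasma.

The figures would support plasma testing as a highly specific, moderately sensitive first test in untreated advanced disease. A sensitising mutation found in plasma can be used to guide EGFR-targeted treatment, while a negative plasma result does not exclude a mutation and should be followed by tissue genotyping.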